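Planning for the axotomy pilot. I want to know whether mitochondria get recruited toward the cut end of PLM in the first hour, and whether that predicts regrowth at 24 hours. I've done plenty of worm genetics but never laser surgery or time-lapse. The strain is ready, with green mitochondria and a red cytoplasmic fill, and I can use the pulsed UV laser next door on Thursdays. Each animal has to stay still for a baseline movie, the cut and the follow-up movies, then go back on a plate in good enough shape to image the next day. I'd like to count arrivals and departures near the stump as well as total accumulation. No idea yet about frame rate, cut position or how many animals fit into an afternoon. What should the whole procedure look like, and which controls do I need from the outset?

Mount L4s individually on 10% agarose pads with 0.1 µm polystyrene beads, which allow good recovery. Stay drug-free if you can, since 3 mM levamisole can roughly double the fraction of mitochondria moving in PLM and may inflate arrivals and departures. If they twitch, use about 1 mM throughout the experiment in every group, checking baselines against beads alone because the effect at that dose is uncertain. Avoid azide, which stops transport. Spend the first Thursday practicing recovery and finding the lowest power that cuts reliably.

Record a three-minute baseline at 2 frames per second, then cut the nearer PLM about 50 µm from the soma, avoiding mitochondria. Confirm a persistent red gap, since bleached axons refill. Take three-minute movies immediately and at 15, 30 and 60 minutes, each with a dim two-color stack. Count crossings in each direction 10 to 20 µm behind the proximal stump, and measure total green between there and the tip.

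Add M9, lift the coverslip without sliding, and recover to individual plates at 20 °C. At 24 hours, measure regrowth blind, scoring reconnection to the distal fragment separately. Expect three or four animals per afternoon initially, perhaps six with staggering.

From the outset, include shams with the laser fired beside the axon, and cut animals recovered immediately to reveal harm from prolonged mounting and imaging. If that harm appears, rest animals on plates between fewer time points. Record baseline mitochondria near the cut, since they could predict regrowth themselves. Allow roughly thirty cut animals to detect a fairly strong correlation.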